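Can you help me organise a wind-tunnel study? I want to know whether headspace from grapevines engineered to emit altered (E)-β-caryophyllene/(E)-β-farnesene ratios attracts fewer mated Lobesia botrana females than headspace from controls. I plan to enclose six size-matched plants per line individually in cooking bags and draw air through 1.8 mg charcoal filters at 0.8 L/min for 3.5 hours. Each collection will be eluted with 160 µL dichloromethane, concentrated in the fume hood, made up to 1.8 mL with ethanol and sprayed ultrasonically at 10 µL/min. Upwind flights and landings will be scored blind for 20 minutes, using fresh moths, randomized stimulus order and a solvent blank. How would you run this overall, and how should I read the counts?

I'll follow a sesquiterpene molecule out of the leaf. It enters a bag where heat or bruising could change emissions, but continuous airflow, gentle handling and matched lighting should keep that effect small. It then sits on charcoal for up to 3.5 hours, dissolves in dichloromethane and waits while the solvent evaporates. Could losses here invent a difference between lines? They would have to be substantial and affect the lines differently. Caryophyllene and farnesene are both far less volatile than the solvent and get identical handling, so their engineered ratio should survive unless the extract dries out. Ultrasonic spraying then releases them together, with little fractionation.

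The female meets 210 minutes of collection delivered over 180 minutes, so roughly one plant's output, allowing for losses. She also smells ethanol, but equally in every treatment, and the blank measures its effect.

I'd run it as planned. I'd collect from the lines side by side with filtered inlet air, store extracts cold and sealed, and check an aliquot by GC-MS. I'd acclimatise mated females of similar age, fly them at dusk and rinse the sprayer between stimuli. Each 20-minute run uses 200 µL, giving about eight runs per extract after priming.

I'd read upwind flights and landings separately as proportions of females released, using a binomial model with plant as the replicate. Provided control extracts clearly beat the blank, lower proportions for an engineered line mean that its headspace is less attractive. Synthetic blends at the measured ratios could then test whether the ratio itself is responsible.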